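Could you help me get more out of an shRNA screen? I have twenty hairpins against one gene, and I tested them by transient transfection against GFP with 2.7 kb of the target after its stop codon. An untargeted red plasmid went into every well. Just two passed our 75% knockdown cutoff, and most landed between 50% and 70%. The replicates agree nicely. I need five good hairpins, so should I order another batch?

Hold off on ordering, because you may already have five. A 2.7 kb insert can depress apparent knockdown enough to push useful hairpins below your cutoff, particularly at sites well downstream of GFP. Replicates would all share that bias.

1. Map the twenty sites and cover them with native segments of roughly 400–650 bp. This shortening is the change that matters most. Leave a few dozen bases around each site, and let neighbouring segments share one if you can.
2. Put each segment into its own copy of your backbone, facing forward, straight after GFP's stop codon.
3. Retest each hairpin with its segment and the red plasmid. Run empty-vector and non-targeting controls for every segment.
4. At 48 hours, score green (G) and red (R) as percent positive times the positives' geometric mean. Compute 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from the segment's empty-vector well.
5. Reapply your cutoff, favouring hairpins that leave red about unchanged.

The supporting evidence is narrow, and truly weak hairpins will stay weak. Measure the endogenous RNA with your top five before committing to them.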